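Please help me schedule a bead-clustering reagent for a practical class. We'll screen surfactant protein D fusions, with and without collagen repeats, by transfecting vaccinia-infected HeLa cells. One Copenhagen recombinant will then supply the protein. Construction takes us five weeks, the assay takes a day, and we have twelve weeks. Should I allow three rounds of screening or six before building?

All those rounds would sample a stand-in for your production process. Repetition reduces scatter, but leaves untouched any systematic difference between the stand-in and the real thing.

Here that difference is plasmid versus genomic expression. For reasons unknown, a collagen-containing winner can be poorly expressed once inserted, and fall behind a collagen-free fusion with a flexible linker. Your partner is untested, but if it behaves this way, the screen will overpromise and you may have no time to rebuild.

Screen only long enough to shortlist, including collagen-free designs with and without a linker. By week three, start building the winner and the best collagen-free candidate together. Spend your replicates around weeks nine and ten on side-by-side infections with verified, titred stocks, matched for multiplicity and harvest time. Prepare the class reagent from whichever recombinant consistently gives more clustering activity per volume.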